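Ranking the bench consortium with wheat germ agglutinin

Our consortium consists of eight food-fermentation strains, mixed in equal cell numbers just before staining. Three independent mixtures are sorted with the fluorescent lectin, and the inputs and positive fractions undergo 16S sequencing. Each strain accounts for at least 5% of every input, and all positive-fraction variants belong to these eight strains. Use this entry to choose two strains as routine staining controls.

1. Compare the input and positive-fraction tables. An input filter can lose binders when organisms emerge only after sorting, in which case they deserve their own culture tests. Here every sorted variant is well measured in every input, so ordinary enrichment ranking covers all candidates.

2. Calculate f × p / u for each strain in each mixture. Use the proportion of lectin-positive events for f, the strain's positive-fraction abundance for p, and its input abundance for u. This estimates how likely its cells are to bind, and no pseudocount is needed.

3. Average the three values and rank the strains. Plot the scores against input abundance to check that the ranking does not simply follow starting levels.

4. Grow the leading strains separately under the conditions used for the mixtures, because surface glycans change with growth conditions.

5. Stain at the sorting concentration and across a titration, including unstained cells and an antibody-only tube if you use a detection antibody. Adopt the two brightest strains whose signal falls with competing chitin hydrolysate, since unblockable staining makes a poor control.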